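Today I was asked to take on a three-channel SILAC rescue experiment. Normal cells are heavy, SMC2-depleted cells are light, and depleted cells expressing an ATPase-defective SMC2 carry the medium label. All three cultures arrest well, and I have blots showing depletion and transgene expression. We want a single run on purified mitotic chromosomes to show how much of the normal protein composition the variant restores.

Three labels could mean three different recoveries. The depleted chromosomes are likely to be fragile and could come through at about half the normal yield, while the variant's might survive better or worse. If I pooled cells, better survival would pass for restored binding. I cannot rely on H4 to sort that out afterward, since it could inflate background differently in each channel.

So I will isolate all three separately and identically, from cultures about 80% mitotic, with extra cells for both mutants. For each I will pool about three preparations and measure DNA by PicoGreen, free of SDS and within the linear range. The scarcest pool sets the mass m, and each contributes volume m/c, where c is its concentration.

Core histones should then be near one for both light/heavy and medium/heavy. Only after seeing that will I compute log2(R_protein/R_H4) for each comparison.

Fragility is inferred even for plain depletion and unknown for this variant, so I will record DNA yield per mitotic cell. Any subtle rescue needs independent pools and imaging of intact cells.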